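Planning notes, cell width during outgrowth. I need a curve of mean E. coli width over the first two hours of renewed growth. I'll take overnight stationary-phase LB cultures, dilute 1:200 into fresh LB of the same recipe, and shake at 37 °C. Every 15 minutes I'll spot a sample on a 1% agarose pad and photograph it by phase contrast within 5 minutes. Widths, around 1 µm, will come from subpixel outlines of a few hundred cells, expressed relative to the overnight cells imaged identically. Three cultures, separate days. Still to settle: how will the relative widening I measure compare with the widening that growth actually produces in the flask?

The measured relative widening should closely match what growth produces in the flask. I expect a rise of roughly 20–50%, mostly within the first hour or so, as small stationary cells become fast-growing rods.

Could moving from spent to fresh broth swell or shrink the cells enough to imitate this? Much of LB's osmolality comes from salt, which the cells do not use up, so the two broths should differ by only a few tens of mOsm/kg. The wall is stiff around the circumference, and a step that small should change width by roughly 1% or less. To rival the growth effect, it would take a shock of hundreds of mOsm/kg, which this transfer cannot supply.

Identical imaging means that scale errors cancel in the ratio, and a few hundred subpixel outlines should give each mean to about 1%. Five minutes on the pad allows little further widening. I'll go ahead as planned, normalising each culture to its own overnight sample and plotting the mean and spread of the three days.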